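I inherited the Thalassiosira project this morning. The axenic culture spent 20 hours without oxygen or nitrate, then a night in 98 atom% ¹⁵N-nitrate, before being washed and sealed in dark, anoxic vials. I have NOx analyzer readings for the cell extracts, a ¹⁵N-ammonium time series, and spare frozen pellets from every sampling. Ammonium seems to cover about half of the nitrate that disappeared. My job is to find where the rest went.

Twenty hours of starvation may not have emptied these cells, since some diatoms need over two days. Leftover nitrate survives washing and could leave the store only half labeled. The analyzer would register its consumption, but the resulting ammonium would escape my ¹⁵N assay.

I'll thaw three time-zero pellets and measure labeled and total nitrate in each. Their ratio, f, gives me the real yield: excess ¹⁵N-ammonium gained / (f × total stored nitrate lost). If f is near 0.5, the budget roughly closes. Searching for another pathway can wait until I know.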